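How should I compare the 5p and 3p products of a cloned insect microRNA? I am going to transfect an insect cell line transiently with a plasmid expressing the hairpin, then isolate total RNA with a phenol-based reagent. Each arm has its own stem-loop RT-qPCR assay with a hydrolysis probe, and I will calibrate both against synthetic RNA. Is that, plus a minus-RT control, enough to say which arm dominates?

Add a DNase step first. In transiently transfected human cells, plasmid stays in total RNA and can be counted as mature miRNA by stem-loop assays, including those with probes. If your insect preparations retain plasmid too, as I would expect, either arm could read high. Response to plasmid can differ a hundredfold or more between assays, so you cannot count on the error cancelling in a ratio. Synthetic RNA standards won't correct for it.

The minus-RT control is weak reassurance, as plasmid produces most of its signal only after reverse transcription. If the likeliest account is right, the enzyme is copying DNA from the stem-loop primer.

This procedure will do as a starting point:

1. Put 5 µg of total RNA in a tube with 2 µL of 10× buffer, 4 units of RNase-free DNase I and 40 units of RNase inhibitor, and fill to 20 µL with water.
2. Make a twin tube from a representative sample, omitting only the DNase. Make plus-DNase and minus-DNase tubes of your hairpin plasmid as well.
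3. Leave them for 60 minutes at 37°C, stop the reaction with 10 minutes at 75°C, and move them to ice.
4. Recheck the RNA concentration and dilute to 2 ng/µL. Use 10 ng, which is 5 µL, in a 15 µL RT reaction.
5. Run the twin RNA tubes and matched dilutions of the plasmid tubes, plus and minus RT, in **both** arm assays. Passing on one arm says little about the other.
6. Look at the digested plasmid with RT. Should either assay remain far above its background, digest more thoroughly before continuing.
7. Compare each arm's normalized level between the twins. A decrease with DNase suggests that arm's reading included DNA.

Then convert the digested samples' readings with your standard curves, and call the dominant arm from those amounts.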